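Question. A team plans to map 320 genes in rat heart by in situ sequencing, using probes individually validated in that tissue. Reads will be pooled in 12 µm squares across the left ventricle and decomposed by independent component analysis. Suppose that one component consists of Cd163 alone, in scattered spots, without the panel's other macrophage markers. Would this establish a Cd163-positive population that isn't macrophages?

Model answer. Failed probes for the other markers would be the obvious suspect, but all are validated in heart.

The claim depends on missing companions in very small samples. Where each sample captures few events, things with a common origin may seldom coincide, and a decomposition can split them apart.

A 12 µm square might catch a macrophage's Cd163 and little else, turning an ordinary cell into an apparent discovery. Such sparsity probably underlies the single-gene components that cell-sized bins produce in mouse brain. In heart this remains a suspicion, but it is enough to block the claim.

The team should try 40 µm, which in brain retains multigene signatures for scattered cells, within a series from 10 to 90 µm. They should count genes loading at least three standard deviations from each component's mean, and work above the width where lone-gene components become common. If binning caused the isolation, Cd163 should rejoin other macrophage markers there.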